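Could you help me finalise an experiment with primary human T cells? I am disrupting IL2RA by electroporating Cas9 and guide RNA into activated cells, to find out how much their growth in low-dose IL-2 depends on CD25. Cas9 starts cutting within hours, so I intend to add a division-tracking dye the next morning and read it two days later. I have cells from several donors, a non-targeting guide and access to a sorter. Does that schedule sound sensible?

Measure when surface CD25 actually disappears, and start the growth assay after that. Activated cells carry plenty of it, cutting the gene leaves that stock intact, and some cells escape editing. On your schedule, they could divide using old receptor. Mouse genetics has the same trap: PLZF-Cre deletion of Il2rb leaves residual protein and normal iNKT populations, although germline loss depletes them.

Stain daily for about a week, and genotype sorted bright and dim cells to establish which are disrupted. Each day, divide the edited cells' background-subtracted intensity by that of non-targeting controls from the same donor and day. Matching matters because CD25 changes as activation fades. I can't give you a dependable waiting time without this pilot.

Once most cells reach background, rest an aliquot without cytokine and test STAT5 phosphorylation at your low IL-2 dose. Then begin dye labelling. Follow the disrupted fraction within each culture, since a decline suggests that unedited cells are outgrowing the rest.

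If growth looks normal while CD25 remains, conclude only that the cells tolerate that partial loss.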